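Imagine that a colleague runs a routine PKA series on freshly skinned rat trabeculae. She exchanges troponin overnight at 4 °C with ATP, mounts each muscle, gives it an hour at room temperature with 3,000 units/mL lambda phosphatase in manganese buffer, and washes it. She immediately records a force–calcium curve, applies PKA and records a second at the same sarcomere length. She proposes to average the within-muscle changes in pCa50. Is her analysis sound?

The phosphatase hour between exchange and the first curve is the decisive step, and it makes her analysis sound. Trouble arises when exchange alone is trusted to provide an unphosphorylated baseline, since it removes only about half of troponin I's phosphate in this preparation. Her muscles begin recording with troponin I largely dephosphorylated.

Her choice of reference is right as well. The enzyme also removes phosphate from myosin-binding protein C and changes contractile behavior, so a kinase response should be measured from the same muscle's treated state. Her pairing does exactly that.

She should fit each normalized curve with the Hill equation and calculate ΔpCa50 as the value after PKA minus the value before it. A negative difference means that calcium sensitivity has fallen. She can then summarize the differences with a mean and confidence interval, accounting as usual for trabeculae that come from the same heart. She should go ahead as proposed and report the result as the effect of PKA on dephosphorylated, troponin-exchanged trabeculae.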